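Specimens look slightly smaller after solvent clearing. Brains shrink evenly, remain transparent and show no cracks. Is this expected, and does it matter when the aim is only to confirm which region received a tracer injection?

Yes, this is expected, and it won't affect confirming the injection site. Dehydration and lipid removal shrink brains, often by 10 to 30% in length depending on the protocol. Even shrinkage preserves anatomical relationships, so carry on as you are.

- Identify the region by landmarks such as ventricles and white matter tracts, since distances will no longer match your stereotaxic coordinates.
- Take an autofluorescence image in a channel free of tracer, usually at 488 nm, to show those landmarks and often the needle track.
- If the injection lies near a boundary, register that image to an atlas, which also corrects for size.

You would only need to measure the shrinkage if you later wanted absolute distances or volumes.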